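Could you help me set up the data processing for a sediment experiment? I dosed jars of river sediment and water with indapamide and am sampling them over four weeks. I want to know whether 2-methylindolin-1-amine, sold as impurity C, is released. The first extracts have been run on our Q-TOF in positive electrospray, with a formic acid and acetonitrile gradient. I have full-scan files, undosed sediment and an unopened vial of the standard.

Make m/z 147.0917 your main trace. This amine oxidises easily and can appear mostly as [M+H−2H]⁺, so searching only its calculated [M+H]⁺, 149.1073, could miss a real release.

1. Extract the two masses separately, starting at ±0.003 Da. Treat 149.1073 as support that may vanish at low levels.
2. Run fresh standard in full scan at low collision energy, then spike it into undosed sediment extract. Keep whichever ion gives the best reproducible signal-to-noise ratio, since the preference for 147.0917 has little evidence behind it.
3. Assign peaks by retention time, ideally also running 2-methylindol-1-amine. That oxidation product could form in your jars, and its protonated ion has exactly the same formula as your main ion.
4. Check that response and ion ratio hold steady across concentrations, extracts and run order.

If no amine turns up, look for further oxidation products at 145.0760, and rerun in negative mode for 4-chloro-3-sulfamoylbenzoic acid at 233.9633. Compare these with the indapamide lost before concluding that nothing was cleaved.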